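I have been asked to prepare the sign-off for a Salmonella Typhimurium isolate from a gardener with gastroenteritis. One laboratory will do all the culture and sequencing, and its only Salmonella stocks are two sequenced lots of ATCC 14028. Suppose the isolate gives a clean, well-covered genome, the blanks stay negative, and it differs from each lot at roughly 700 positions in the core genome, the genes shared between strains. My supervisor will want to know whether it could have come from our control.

I need to be clear about what would make this question difficult. Within the ATCC 14028 lineage, isolates from people, farm animals and the environment often have the same core genome as laboratory stocks despite having no known laboratory connection. An exact match would therefore leave me unable to choose between contamination and real infection from the sequence alone. A handful of differences would be no better, since stocks of this strain differ among themselves by up to about 15 bases.

The figure I am working with is roughly 700, against both lots. That is dozens of times the variation among stocks, and routine subculture or a transfer across the bench would not produce it. The genome is clean and well covered, and those lots account for all the Salmonella we keep. An isolate this distant did not come from them, so the ordinary interpretation applies.

My sign-off will take four steps.

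First, I will enter the sequence quality figures and negative blanks on the usual worksheet, so that the reviewer can see what supports the result.

Second, I will list both lots and the distance from each. The conclusion rests on separation from all our stocks, and the record should show that.

Third, I will write, "This isolate is genetically distant from all Salmonella stocks held here and is not derived from them." I have no reason to request another specimen, arrange outside culture or reconstruct who used the control that day.

Fourth, I will send the genome to routine surveillance, where the gardener's food, travel and animal contacts will be followed up like anyone else's.

With those results, I will tell my supervisor that our control is excluded and issue the report as a confirmed Salmonella Typhimurium infection.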